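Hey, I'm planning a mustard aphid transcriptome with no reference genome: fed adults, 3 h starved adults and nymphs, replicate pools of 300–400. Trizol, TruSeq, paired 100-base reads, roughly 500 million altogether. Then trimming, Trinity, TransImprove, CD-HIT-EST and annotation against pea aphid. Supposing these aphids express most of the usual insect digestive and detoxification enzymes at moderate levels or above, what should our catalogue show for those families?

You should see those families well represented: cathepsins, aminopeptidases, alpha-glucosidases and lipases for digestion, and P450s, glutathione S-transferases, carboxylesterases, UDP-glycosyltransferases and ABC transporters for detoxification, mostly with clear pea aphid matches.

Could assembly without a reference, followed by filtering and clustering, hide them? Losses and fragmentation mainly affect rare transcripts, and roughly 500 million reads should cover moderately expressed ones hundreds of times over. Clustering may merge near-identical paralogues and pooling may split alleles, but that blurs exact gene counts without removing a family. Even partial transcripts usually annotate against such a close relative.

So the expectation holds, and your catalogue should contain those families, with many transcripts near full length.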